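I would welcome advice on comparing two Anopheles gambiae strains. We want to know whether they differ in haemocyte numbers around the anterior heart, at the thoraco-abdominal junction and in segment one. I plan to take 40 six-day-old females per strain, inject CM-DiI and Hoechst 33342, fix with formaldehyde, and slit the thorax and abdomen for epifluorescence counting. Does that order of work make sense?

Move the counting ahead of the slitting. A dissected female can show fewer first-segment haemocytes than she did while whole, and her thoracic cells can become harder to distinguish. You would still see some cells, so nothing would warn you that the numbers were low.

Deliver 0.15–0.20 µl of dye mixture in PBS through the thoracic anepisternal cleft, with Hoechst at 0.75 mM and CM-DiI at what should be a suitable concentration, 75 µM. Keep the females alive at 27°C for 20 minutes, chill them on ice, and inject 16% formaldehyde. Snip away the head, legs and wings. With the back facing the objective, count both sites through the cuticle at 200–400×, including only 9–18 µm cells positive for both dyes.

Even this view can miss cells, so check that each strain is equally readable, particularly if their pigmentation differs. Base the strain comparison on intact counts from all 80 females, and open them afterwards only if you need other tissue.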